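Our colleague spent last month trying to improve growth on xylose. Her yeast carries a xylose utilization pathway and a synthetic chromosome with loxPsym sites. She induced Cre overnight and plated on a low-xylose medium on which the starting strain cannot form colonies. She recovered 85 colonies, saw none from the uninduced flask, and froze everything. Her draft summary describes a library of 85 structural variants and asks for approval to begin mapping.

The control was worth running, but it supports only the claim that induction was necessary for growth. It cannot establish that any colony is a structural variant. Cre damages many of the cells it rearranges, giving unaffected cells in the same flask an advantage. Under stress selection, unrearranged colonies can be the majority. Evidence for that proportion is slight, and only genotyping will show whether xylose behaves similarly.

We request two changes before mapping. She should test a random subset by PCR with primers on either side of loxPsym sites, then sequence some negatives. The summary should give p + (1 − p)q, with counts and uncertainty, where p is the fraction positive by PCR and q is the fraction of sequenced negatives found rearranged.

Further selections should also demand inherited evidence that Cre worked. She can flank convergent, start-codon-free URA3 and LEU2 with inverted wild-type loxP sites, behind a shared promoter and start codon, so that a flip confers Leu+ growth. Omitting leucine from the xylose plates then applies both selections together. Those colonies will be much better prospects, though they too need genotyping.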